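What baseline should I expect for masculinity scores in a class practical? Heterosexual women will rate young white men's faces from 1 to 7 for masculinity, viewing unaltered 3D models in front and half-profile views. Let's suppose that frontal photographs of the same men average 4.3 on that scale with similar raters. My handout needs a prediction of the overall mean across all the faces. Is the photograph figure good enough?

It is a reasonable prediction. Moving between these formats causes trouble when women adjust men's facial weight to maximize attractiveness. Starting from BMI 22, they settle about 1.4 units heavier with two-view 3D than with frontal photographs, so for that task you would measure the offset in the same raters before reusing a setting.

Your raters will be scoring masculinity, and nobody will be choosing a weight. The overall mean masculinity rating for young white men's faces is about the same in photographs and two-view 3D. The BMI offset has no bearing on your seven-point scale.

Keep the question and the scale labels as they are for the photographs. After the practical, average each woman's ratings across the faces, take the mean of those averages, and give a confidence interval. Tell the class that ordinary sampling variation will move the result a little, particularly in a small group, and that the prediction concerns the whole set of faces.

Put "about 4.3" in the handout and run the practical as planned.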